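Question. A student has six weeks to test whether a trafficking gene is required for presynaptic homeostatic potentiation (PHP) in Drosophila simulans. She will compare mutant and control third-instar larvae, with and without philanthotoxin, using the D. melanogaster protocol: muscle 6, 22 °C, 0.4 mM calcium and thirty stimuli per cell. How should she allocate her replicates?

Model answer. All her replicates would share one borrowed recipe. Organisms differ in their working ranges, so a single recipe can make a capable one look incapable, however often it is repeated. A soil bacterium may make almost no iron-binding compounds on succinate, for instance, yet plenty on glucose.

Her saline could be the mutant's succinate. If so, extra replicates would only strengthen a mistaken claim that the gene is indispensable.

In D. melanogaster, PHP that is wholly missing in low calcium can appear at physiological calcium, even in muscle-only knockdowns with normal baseline transmission. Whether D. simulans behaves likewise needs checking. She should divide her main recordings between 0.4 and 1.5 mM, with all four groups at each, using voltage clamp and constant magnesium. She should also reserve larvae for toxin incubation in low calcium followed by immediate recording at 1.5 mM, where full compensation would point to intact induction and calcium-sensitive expression.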